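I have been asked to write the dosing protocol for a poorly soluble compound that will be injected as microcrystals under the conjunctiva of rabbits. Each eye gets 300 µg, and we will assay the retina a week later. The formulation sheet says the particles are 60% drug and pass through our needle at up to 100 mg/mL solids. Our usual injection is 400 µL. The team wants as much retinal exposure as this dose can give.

My instinct is to cover more sclera, but spreading the crystals may also feed more drug to conjunctival blood vessels and lymphatics. A compact depot can give several times higher retinal levels at the same dose, so I will start small.

Minimum volume is dose divided by the product of drug fraction and maximum solids concentration: 300 µg/(0.60 × 100 µg/µL) = 5 µL. I will assay what leaves the needle. Because the evidence is thin and the mechanism untested, I will check against 400 µL, changing only the saline.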